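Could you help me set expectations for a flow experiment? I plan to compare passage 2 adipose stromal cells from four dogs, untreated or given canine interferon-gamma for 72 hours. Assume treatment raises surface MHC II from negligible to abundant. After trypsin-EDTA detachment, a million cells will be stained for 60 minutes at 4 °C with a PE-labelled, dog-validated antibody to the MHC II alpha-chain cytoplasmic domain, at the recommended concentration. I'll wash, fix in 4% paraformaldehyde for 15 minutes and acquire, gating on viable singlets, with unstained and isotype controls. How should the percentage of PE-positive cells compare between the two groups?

The detail to follow is where your antibody binds. The cytoplasmic domain of the MHC II alpha chain lies on the inner side of the plasma membrane, even when the molecule is displayed at the surface. An antibody carrying PE cannot cross an intact membrane, and validation in dogs establishes species reactivity without solving that access problem.

None of your steps opens the cells in time. Trypsin-EDTA detaches them and may trim external proteins, but leaves viable cells sealed. Staining at 4 °C suppresses endocytosis, and any antibody taken up would still be on the wrong side of a vesicle membrane. Paraformaldehyde can make membranes somewhat leaky, but it arrives after the free antibody has been washed away. Damaged cells could admit the antibody and stain specifically, but your viability gate should remove them. For that gate to work, you need a fixable viability dye applied before fixation, since dyes such as propidium iodide become unreliable afterwards.

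Trypsin could also reduce surface MHC II, although a brief exposure is unlikely to erase abundant expression, and it cannot reach this epitope anyway. Interferon-gamma might raise autofluorescence slightly, which could produce a few apparent positives unless each treatment has its own controls.

I would expect both groups to sit near isotype background, with roughly 0–2% PE-positive cells depending on your gate and no meaningful difference, despite strong induction. To measure surface MHC II, switch to a canine-reactive antibody against an extracellular epitope, such as clone YKIX334.2, with dog blood mononuclear cells as a positive control. The treated cells should then be largely positive and the untreated cells near background. If you keep the present antibody, apply the viability dye, fix, permeabilise and then stain, and report the result as total cellular MHC II, because it will include intracellular pools.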